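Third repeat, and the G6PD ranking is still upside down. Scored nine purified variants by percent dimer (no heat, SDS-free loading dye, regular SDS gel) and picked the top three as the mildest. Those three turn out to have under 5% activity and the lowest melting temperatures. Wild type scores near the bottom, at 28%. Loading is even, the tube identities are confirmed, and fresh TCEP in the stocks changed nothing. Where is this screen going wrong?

The screen is measuring resistance to SDS. Even with no heat and SDS-free dye, the SDS in the run pulls normal dimers apart, hence wild type's 28%. Your top three probably bind structural NADP+ poorly, giving a distorted, inactive dimer that resists dissociation despite being thermally unstable, so the score rewards the most damaged proteins. Disulfides are less likely given the TCEP result, though buried ones could survive it.

This pattern may not hold in every setup. To check, look for slower migration of their dimer bands, then run wild type and those three on a Superdex 200 at matched protein concentration, pH and NADP+, since all affect assembly. In 80 mM sodium phosphate (pH 8.0), I'd expect some tetramer from wild type, and mostly dimer with no tetramer from the variants. Assay the fractions, because a dimer-sized peak needn't be functional. Without a column, use blue native PAGE or a cold Tris-glycine gel with no SDS anywhere and a well-rinsed tank, remembering that charge substitutions shift mobility on the latter.

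You can settle the disulfide question by boiling in SDS with and without 100 mM DTT. If the band disappears only with DTT, keep reductant present from lysis onward.

Rescore each dimer band separately as a fraction of the lane, flagging excess slow dimer as a likely defect. Milder variants can look normal on this gel, so rerank all nine by specific activity and melting temperature, taking those closest to wild type as the mildest. Your current top three belong at the severe end.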